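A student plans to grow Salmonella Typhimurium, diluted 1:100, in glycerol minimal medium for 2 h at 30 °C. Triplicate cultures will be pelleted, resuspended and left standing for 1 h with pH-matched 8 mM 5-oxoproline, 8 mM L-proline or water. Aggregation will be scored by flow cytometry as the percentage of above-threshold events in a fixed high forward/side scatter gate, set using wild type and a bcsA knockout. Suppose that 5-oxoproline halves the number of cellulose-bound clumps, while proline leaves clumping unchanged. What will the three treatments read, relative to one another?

Let's imagine that wild type and the bcsA knockout separate nicely, yet we still get the wrong answer. Those controls show that our gate detects cellulose-dependent clumps. They don't show that the percentage in that gate tracks clump number proportionally, so we should look at the denominator.

A clump counts as one event, but each cell it releases counts as another. As a rough illustration, we start with 50 clumps of ten cells and 950 single cells, giving 5%. If 25 clumps disperse completely, we have 25 clumps among 1,225 events, or about 2%. The reading falls to 40% of control, and larger or more abundant clumps would push it lower. This can exaggerate the effect, but it cannot hide or reverse it. Background events in the gate would pull the ratio the other way, and the knockout tells us their approximate size.

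Going back a step, could pelleting and resuspension create or destroy the clumps? They could change the starting level, but all three treatments get the same handling. To erase the comparison, handling would have to remove nearly all cellulose-dependent clumps or swamp them with nonspecific ones, and we would see that as poor separation from the knockout.

Finally, could proline feed the cells and dilute the clumps with new singles? Salmonella can use proline, but it would need nearly a full extra doubling over the water control to mimic a halving. That is unlikely in one standing hour after growth in glycerol minimal medium.

So we expect proline and water to read about the same, with 5-oxoproline clearly lower, at roughly half their value or somewhat less if dispersed clumps release many cells. We should report this as a fall in the percentage of aggregate events, and use gated events per microlitre if we want the fold change in clump number itself.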